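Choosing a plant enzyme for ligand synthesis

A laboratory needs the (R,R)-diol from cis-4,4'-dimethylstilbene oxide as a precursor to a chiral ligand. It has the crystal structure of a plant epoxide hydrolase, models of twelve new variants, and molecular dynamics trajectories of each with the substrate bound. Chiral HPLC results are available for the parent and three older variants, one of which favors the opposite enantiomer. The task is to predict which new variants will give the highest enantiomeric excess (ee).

Begin by looking at what is attached to the reacting atoms. Here each epoxide carbon carries an aryl ring, so compare the competing transition states using density functional theory (DFT).

The cheaper option, counting trajectory frames poised for attack at each carbon, can do no better than chance with such substrates. These near-attack conformations keep the nucleophile farther away than it is in the transition state. The deciding clashes and stabilization by the ring apparently develop during that final approach, which even very long classical simulations never reach.

1. Keep as many variants as you can afford, discarding none on frame counts.
2. Cut a cluster of 300–350 atoms from each structure, including substrate, nucleophile, catalytic residues and pocket lining. Assign protonation from the mechanism, cap cut bonds with hydrogens, and fix selected boundary atoms.
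3. Optimize the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p), trying alternative substrate orientations.
4. At the same level, calculate frequencies, zero-point energies and SMD solvation with dielectric constant 4. Add both corrections to 6-311+G(2d,2p) single-point energies.
5. Calculate ΔΔE = E(unwanted transition state) − E(wanted transition state), then ee ≈ tanh(ΔΔE/2RT). At 298 K, RT is 2.48 kJ/mol.
6. Favor large positive gaps, but check the barrier above the reactant complex, because a selective enzyme may be slow.
7. Inspect each transition state for side-chain clashes, contacts below about 2.7 Å between the attacking oxygen and ring hydrogens, and attack angles far from 145°. The dihedral between the epoxide C–C bond and the attacked carbon's ring is ideally near zero. Rank by energy, since no single feature explains every variant.

Support for this procedure is narrow and retrospective, so process the four characterized enzymes first. Require the known reversal to appear, and use the errors to define ties. Expect errors of several kJ/mol, which make the direction more trustworthy than the exact ee.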